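A marker's reputation for specificity covers only the populations anyone examined.

I've been reading about Atoh1-CreERT2, a genetic tag for the touch-sensing Merkel cells of mouse skin. In the mouth it can tag mostly other cells. These also respond to pressure, so their signals pass as Merkel responses.

Likewise, O4 staining ordinarily identifies the myelin-forming lineage. When rat fat stromal cells are reprogrammed, however, the factor Sox10 alone switches it on without full conversion, and successful conversions are overcounted.

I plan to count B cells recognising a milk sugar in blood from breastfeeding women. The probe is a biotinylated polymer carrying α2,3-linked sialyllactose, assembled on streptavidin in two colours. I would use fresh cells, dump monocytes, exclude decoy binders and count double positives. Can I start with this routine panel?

My probe, like that tag and that stain, would be the sole witness to identity among cells it hasn't been tried on, where unrelated binders could inflate the count.

Group B Streptococcus probes with this linkage catch extra B cells, apparently through sialic acid receptors called Siglecs. Dump, decoy and dual labelling don't remove them. The remedy there is pre-blocking with 10 µg/mL anti-Siglec-9 and accepting only each serotype's exact colour pair.

For my sugar this is only a suspicion, so I'll pilot that block on split samples, adding an unrelated α2,3-sialylated probe in another pair. Cells binding both should decline. If they don't, I'll test other Siglec blockers. I'll count only cells showing my probe's two colours and no others.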